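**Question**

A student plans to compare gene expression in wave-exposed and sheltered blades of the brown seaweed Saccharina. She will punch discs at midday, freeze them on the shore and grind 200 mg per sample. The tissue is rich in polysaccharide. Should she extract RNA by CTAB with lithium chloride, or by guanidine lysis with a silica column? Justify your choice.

**Model answer**

A slow purification of a perishable molecule is wasteful when a fast one could cope with the sample. Polysaccharide content alone does not decide this. Agar-producing reds have plenty, yet give about four or more times as much RNA on columns, probably because they contain few interfering compounds and benefit from rapid RNase inactivation.

That advantage depends on the column being able to handle the lysate. Saccharina is a brown seaweed, and in browns columns generally recover less, probably because of abundant phenolics and viscous alginate. The additional handling is therefore worthwhile.

She should use the customary CTAB method, extract with chloroform without phenol, and precipitate with lithium chloride. She can expect several micrograms per sample, and should treat it with DNase before measuring expression.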